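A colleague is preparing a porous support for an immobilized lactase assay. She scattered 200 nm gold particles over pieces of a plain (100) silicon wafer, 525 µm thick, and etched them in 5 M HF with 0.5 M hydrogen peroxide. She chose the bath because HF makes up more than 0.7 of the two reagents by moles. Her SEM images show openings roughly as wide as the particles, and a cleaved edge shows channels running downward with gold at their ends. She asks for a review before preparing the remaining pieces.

Her choice is sound, and she can prepare the rest the same way. The molar ratio is 5/(5 + 0.5), or about 0.91, within the range normally used for straight pores.

That ratio becomes an unreliable guide when the silicon is a film roughly 12–18 nm thick on buried oxide. There, large gold particles can wander sideways and carve long, narrow slits even in a very HF-rich bath, probably because the oxide stops their descent while oxidant remains abundant. Round pores in such films call for about 20 mM peroxide in concentrated HF.

Her substrate is silicon through its entire 525 µm. Each particle always has more silicon beneath it, so no oxide floor can divert it, and the cleaved edge shows the expected descent. Cutting the peroxide to the thin-film level would slow her etch to address a cause that is absent.

She should keep the bath, set the depth through etch time, and check a cross-section from each batch as usual. Full HF precautions and thorough rinsing are needed before any enzyme is loaded.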